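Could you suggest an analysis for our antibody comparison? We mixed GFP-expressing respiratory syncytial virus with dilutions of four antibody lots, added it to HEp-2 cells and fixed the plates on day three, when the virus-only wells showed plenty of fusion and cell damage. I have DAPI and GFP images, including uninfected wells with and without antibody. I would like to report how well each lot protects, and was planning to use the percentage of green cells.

Fused cells can lose GFP as they die while their clustered nuclei stay attached. Counting green cells would call these uninfected, probably most often in your virus-only wells, making the antibodies look weaker.

Detect syncytia from DAPI alone. Segment nuclei without discarding large clumps, merge close neighbours and filter the clusters by size. Choose cutoffs that recover hand-marked syncytia but find almost none in equally dense uninfected wells. Check the antibody-only wells for clumping.

Threshold GFP against uninfected wells, then report GFP area, syncytium count, cluster area and nuclear count per imaged area. For one score, take the fraction of nuclei in either mask, counting each once, and validate it against your images. Percent inhibition is 100 × (virus-only − antibody-treated) / (virus-only − uninfected), using same-plate control means.

The evidence for fading comes from mouse hepatitis virus in L929 cells, so overlay your masks to see whether it applies. If dark syncytia are rare, clustering adds little. It cannot recover detached cells, so run a time course and fix future plates at or just before peak GFP.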